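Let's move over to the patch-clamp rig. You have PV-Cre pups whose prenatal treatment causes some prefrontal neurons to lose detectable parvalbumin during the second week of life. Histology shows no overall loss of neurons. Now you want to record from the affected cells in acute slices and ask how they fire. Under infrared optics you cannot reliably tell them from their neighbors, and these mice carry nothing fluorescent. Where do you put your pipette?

You may be able to light those cells up with a Cre-dependent virus. That sounds wrong, because the gene driving Cre appears to be off. But the virus needs only Cre protein, which can be present after parvalbumin transcript and protein become undetectable.

First, establish your baseline. In untreated pups of the same age, measure what fraction of Cre-positive cells express parvalbumin. It should be nearly all of them.

Second, and everything rests on this, fix treated and control brains at the age when you would inject. Stain for Cre with parvalbumin protein, and separately with its transcript. In each pup, divide Cre-positive cells lacking parvalbumin by all Cre-positive cells. If treatment raises that fraction and leaves the Cre total steady, your targets are within reach. Try neighboring ages to find the window.

Third, inject promptly with something fast. A herpes simplex vector gives you fluorescence in about three days. AAV usually needs weeks to peak.

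Fourth, patch fluorescent cells regardless of how they fire, fill them with biocytin, and stain afterward for parvalbumin and transmitter markers. You will be tempted to throw out the parvalbumin-negative recordings as mistargeted. Do that, and you keep mainly the unaffected cells, making the treatment look weaker than it is. Remember, though, that this stain cannot tell you whether a cell lost its marker before or after injection.

Fifth, run controls in fixed tissue. Inject Cre-negative pups to measure leak, and check death with apoptosis staining and neuron counts. Divide the excess of labeled, parvalbumin-negative cells over controls by your labeling efficiency, then compare that with the drop in parvalbumin-positive cells in the same region. A shortfall suggests you missed some.

The evidence here is thin and comes from neonatal mice. We don't know why Cre remains or for how long. If your stain shows it has gone, inject earlier or use a permanent lineage label.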